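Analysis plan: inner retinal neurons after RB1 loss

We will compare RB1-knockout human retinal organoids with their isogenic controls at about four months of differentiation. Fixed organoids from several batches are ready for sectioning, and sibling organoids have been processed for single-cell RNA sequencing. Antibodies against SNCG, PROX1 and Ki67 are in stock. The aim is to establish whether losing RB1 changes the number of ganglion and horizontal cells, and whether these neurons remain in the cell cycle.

These organoids are human and lack RB1, so they are likely to contain many dividing cone precursors. Such cells can stain for SNCG and PROX1. Pairing either marker with Ki67 could therefore suggest neuronal expansion even while the neurons' share falls. Our primary rule is that a counted neuron must lack a cone marker read in that same cell. A second neuronal marker may be shared too, and a tumor map on an adjacent section cannot identify individual cells.

1. Every counting section will carry DAPI, Ki67, one lineage marker and one cone marker. We will test RBPMS alongside SNCG for ganglion cells, and LHX1 alongside PROX1 for horizontal cells, in separate panels.

2. We will try RXRγ as the cone marker on controls first, since it labels some normal ganglion cells. If it excludes control neurons, we will try CRX or OTX2 and confirm that it labels the tumor-like cells.

3. Each cell will be followed through a z-stack to assign cytoplasmic signal to its own nucleus. Lineage-positive, cone-negative cells will be candidate neurons, and double-positive cells will be cone-like. Ki67 will be scored in both classes.

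4. For each antibody and genotype, contamination will be double-positive cells divided by all lineage-positive cells, and we will favor antibodies with low values. The cycling fraction will be Ki67-positive candidates divided by all candidates. We will also report numbers per organoid, because tumor growth dilutes percentages.

5. Apical position will be recorded as a warning, since normal ganglion cells lie mostly basally.

6. Remaining cycling candidates will be checked with a further panel containing VSX2, because progenitors also accumulate and can express PROX1.

7. Sequencing clusters will be annotated from many genes after doublet removal. If the methods disagree, we will look for our staining markers in the proliferating cone cluster.

This scheme has not been benchmarked, so we will report its performance in our controls. A neuronal deficit will not by itself distinguish blocked differentiation from earlier death.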